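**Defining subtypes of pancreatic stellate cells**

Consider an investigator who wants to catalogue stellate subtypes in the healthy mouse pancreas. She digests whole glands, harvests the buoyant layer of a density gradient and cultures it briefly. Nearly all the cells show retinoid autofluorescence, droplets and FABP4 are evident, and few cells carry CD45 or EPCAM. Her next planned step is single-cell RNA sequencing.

Such a preparation may contain two major lineages. The mesothelial sheet covering the pancreas releases cells that travel with stellate cells, probably because their densities are similar. They also express Fabp4 and appear to pass retinoid gates. A culture can therefore look pure while being roughly one-third mesothelial. Evidence for that proportion is sparse, and each laboratory should determine its own.

At the intended harvest time, stain an aliquot for both mesothelial GPM6A and fibroblast SCA1, expressing each as a share of all nucleated cells. Support the counts with qPCR for Msln and Upk1b (mesothelium) and Dpt and Ly6a (fibroblasts).

Where mesothelium is substantial, collect SCA1-positive cells from within the retinoid-positive, F4/80-negative population, preferably excluding CD31 and CD45. PDPN and PDGFRA are poor substitutes because both lineages express their genes. On retesting, a successful sort shows few GPM6A-positive cells, greatly reduced Msln and Upk1b, and preserved Dpt.

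After sequencing, remove clusters that express Msln and Upk1b but lack Dpt, then recluster. Otherwise, mesothelium may be reported as a new stellate subtype.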